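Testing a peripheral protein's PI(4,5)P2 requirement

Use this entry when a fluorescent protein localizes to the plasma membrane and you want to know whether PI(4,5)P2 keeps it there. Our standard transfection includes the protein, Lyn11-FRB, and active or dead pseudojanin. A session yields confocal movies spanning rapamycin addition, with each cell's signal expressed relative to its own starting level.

Every baseline in these movies already includes the anchor, which can itself lower membrane binding. Neither dead enzyme nor normalization exposes that loss.

1. Image expression-matched cells with and without Lyn11-FRB, because there is too little evidence to predict which proteins are affected.
2. Compare unnormalized 100 × membrane/(membrane + cytosol), using mean intensities. Include free EGFP to show what complete release looks like.
3. Follow negative results with roughly 14 hours of constitutive 5-phosphatase IV, which needs no anchor. Loss relative to inactive-enzyme and protein-only cells supports direct or indirect lipid dependence.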